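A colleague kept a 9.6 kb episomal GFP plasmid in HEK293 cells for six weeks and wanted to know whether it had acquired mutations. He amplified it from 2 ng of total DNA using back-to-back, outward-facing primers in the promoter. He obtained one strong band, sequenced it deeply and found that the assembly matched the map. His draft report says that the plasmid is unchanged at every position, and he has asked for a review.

The claim misses about 50 promoter bases. Those reads came from his oligos and would match the map regardless.

He should repeat the PCR with nonoverlapping primers facing inward, their 5′ ends about 130 bp apart. Although the short product seems bound to win, PrimeSTAR GXL also produces the full circle plus overlap, with only slightly lower efficiency than his design. This 9.73 kb molecule carries each primer site again internally.

A 10 µL reaction needs GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and his 2 ng template. The program is 98°C for 30 seconds, then 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. His old pair provides a control.

He should excise the larger band, sequence and assemble it, remove terminal primers and join the repeated ends. Only reads running beyond a primer's 5′ end should determine its site. Detection of mutations there remains untested, and the short product might introduce oligo sequence, so mixed calls require independent confirmation.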